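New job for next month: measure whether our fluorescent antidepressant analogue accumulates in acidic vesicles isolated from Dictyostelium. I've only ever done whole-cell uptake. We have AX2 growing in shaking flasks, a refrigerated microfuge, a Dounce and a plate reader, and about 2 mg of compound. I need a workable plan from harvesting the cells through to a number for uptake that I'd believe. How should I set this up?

Use a fresh, crude prep and measure the uptake that disappears when you collapse the pH gradient. Prove that the vesicles acidify before spending compound.

1. Make 10 mM DMSO aliquots. Your 2 mg is plenty.
2. Harvest 200 million log-phase cells at 500 g for 4 minutes and wash in cold phosphate buffer.
3. Resuspend in 2 ml cold 210 mM sucrose, 20 mM HEPES adjusted to pH 7.3 with Tris, 1 mM EGTA, 2 mM MgATP and protease inhibitors. Keep monovalent ions below roughly 25 mM, since more can make these vesicles clump and lose acidity that ATP may not restore.
4. Pass through a 5 µm polycarbonate filter once or twice, checking breakage microscopically. A tight Dounce works, but less efficiently.
5. Spin at 1,000 g for 5 minutes and use the supernatant immediately, since pelleting can make vesicles leaky.
6. Add fresh MgATP at 22 °C. Confirm that 5 µM acridine orange is quenched and that ammonium chloride reverses this. Salt sensitivity varies between labs and chloride can help pumping, so pilot this with and without 50 mM KCl at matched osmolarity.
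7. Incubate separate triplicates with 1 µM compound for 2, 10 and 20 minutes, with and without 20 mM ammonium chloride. Include 1 µM concanamycin A and vesicle-free controls.
8. Spin cold at 16,000 g for 10 minutes, drain and dissolve in 1% Triton X-100.

Read against standards in the same lysate, because pH and membranes alter fluorescence. Report ammonium-sensitive pmol per mg protein from three independent preps, and use low-binding tubes, as these compounds stick.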